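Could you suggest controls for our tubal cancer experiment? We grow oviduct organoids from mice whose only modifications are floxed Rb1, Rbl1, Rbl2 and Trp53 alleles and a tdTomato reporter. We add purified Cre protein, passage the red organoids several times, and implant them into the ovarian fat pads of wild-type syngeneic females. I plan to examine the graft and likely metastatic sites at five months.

Your plan is suitable. RB family loss can cause fatal thymic overgrowth when a mouse carries Pax8rtTA;TetOCre, which recombines in thymic epithelium even without doxycycline. Your recombination happens in a dish, and the hosts carry neither Cre nor floxed alleles, so they need no thymic leak check.

Confirm the deletions by PCR before implantation, and give control hosts equal numbers of unrecombined, passage-matched organoids. Monitor both groups under your usual humane endpoints. At necropsy, examine the graft, omentum, peritoneum, liver and lungs, and confirm red deposits by histology.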